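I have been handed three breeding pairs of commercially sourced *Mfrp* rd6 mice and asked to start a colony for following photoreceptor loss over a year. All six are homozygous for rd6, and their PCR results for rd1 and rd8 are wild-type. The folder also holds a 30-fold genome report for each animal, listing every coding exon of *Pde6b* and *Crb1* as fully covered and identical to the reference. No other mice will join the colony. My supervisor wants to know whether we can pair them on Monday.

Before I say yes, I need to know that the thinning we measure can reasonably be put down to MFRP loss.

The usual paperwork can fall short because a purchased rd6 colony can carry *Pde6b* rd10. That change is in exon 13, and the rd1 assay looks at exon 7. Two carriers pass the test, and about a quarter of their pups lose the outer nuclear layer by six weeks. If I had only the PCR results, I would sequence exon 13 in every founder.

But I have the genome reports. They belong to these very animals, and they show every coding exon of *Pde6b* covered and matching the reference. That includes exon 13. None of the six has rd10 to pass on, and no imports are planned. Another amplicon would answer a question that is already settled, so I can set up the colony in the ordinary way.

1. I will match the ear tags to the records as I assign cages, and archive DNA from each founder.
2. I will set up all three pairs on Monday. Both parents in each pair are rd6 homozygotes, so all their pups will be too.
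3. I will record the parents and birth date of every litter.
4. I will take baseline OCT scans at four and six weeks, alongside age-matched wild-type controls. I expect modest thinning with the outer nuclear layer still present.
5. I will continue imaging at regular intervals through the year, using the same retinal locations, and compare thickness with the controls at each age.
6. I will breed replacements from within the colony and keep the pedigree up to date.

My answer is that we can pair them on Monday with no further genotyping, and read the expected slow decline as the rd6 phenotype.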